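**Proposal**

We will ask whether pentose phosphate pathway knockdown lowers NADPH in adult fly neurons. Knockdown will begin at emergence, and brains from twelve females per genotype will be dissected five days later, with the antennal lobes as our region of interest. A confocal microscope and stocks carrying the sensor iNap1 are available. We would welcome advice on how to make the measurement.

**Review**

An encoded sensor would rely on the very cells whose metabolism you are altering, and a treatment that disables its reporter can mimic a fall in the target. Prolonged knockdown of this pathway can leave redox sensors dark, possibly because of the imbalance itself. That is why ageing studies must verify function at each age in each genotype, and add an independent damage marker.

Your only time point, though, is day five in young adults, when iNap1 remains measurable under this knockdown. Use ordinary iNap1 imaging, with routine calibration. Excite at 405 nm, hold settings constant, and compare genotypes with each brain as one replicate.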